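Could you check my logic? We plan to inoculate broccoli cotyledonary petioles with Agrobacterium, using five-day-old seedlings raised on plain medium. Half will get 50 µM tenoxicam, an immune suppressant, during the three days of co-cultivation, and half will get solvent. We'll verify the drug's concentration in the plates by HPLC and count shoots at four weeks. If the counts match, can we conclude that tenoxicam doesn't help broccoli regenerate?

Most people would ask whether the drug had degraded, but your HPLC measurement will cover that. My concern is that the protection and the challenge start together. A treatment intended to quieten a response may need a head start, since the response can be under way before the treatment takes hold. A test at one stage can therefore miss something that works at another.

Your explants will meet the bacteria with their defences intact. Matching counts would show no detectable benefit during co-cultivation, and you could wrongly discard a useful additive by claiming more.

In Chinese cabbage, tenoxicam does nothing for shoot numbers during co-cultivation or shoot induction, yet gives roughly 40% more when the donor seedlings germinate on it, probably because defences are already lowered at infection. That rests on limited evidence, and the drug has failed in other Brassica work, so for broccoli it is only a suspicion.

To settle it, apply 50 µM at germination only, co-cultivation only or shoot induction only, with matching solvent controls. Aim for three replicates of 50 explants each, and include uninfected explants to measure what infection costs. Infection also raises the auxin requirement in Chinese cabbage, so first try your usual NAA concentration and several higher ones on inoculated broccoli, keeping cytokinin fixed. Withhold your verdict on tenoxicam until the germination treatment has been counted.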